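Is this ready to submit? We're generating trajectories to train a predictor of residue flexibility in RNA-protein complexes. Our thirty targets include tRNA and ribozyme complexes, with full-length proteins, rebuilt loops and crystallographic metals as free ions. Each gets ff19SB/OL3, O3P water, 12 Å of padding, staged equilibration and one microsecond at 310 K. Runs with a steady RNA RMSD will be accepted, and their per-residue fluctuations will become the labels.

Your acceptance test watches one component of a system assembled from several models. A solvent can be reasonably balanced against one kind of molecule and poorly against another, so the watched part may hold while its partner deteriorates.

Here you watch the RNA, but it's the protein that O3P with ff19SB/OL3 can disorganize, within hundreds of nanoseconds. Unbalanced protein-water attraction is probably responsible, though this hasn't been established. Compact targets may survive, while long rebuilt loops, loose ends and metal sites are most at risk. Damaged runs could pass your filter, and the predictor would learn exaggerated flexibility.

So hold the submission and move production to fixed-charge water, with matching ions and restrained or bonded structural metals. Don't just substitute OPC and walk away. It keeps certain complexes together for 500 ns, but at your run length it can disrupt intricate RNA folds and, on thinner evidence, the interface.

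Run ff19SB/OL3 in OPC against ff14SB/OL3 in SPC/E, with about four 500 ns replicas before extending. Have the filter follow protein RMSD, interface contacts and RNA tertiary contacts over each whole trajectory. Flag high, broad protein RMSD distributions, and inspect those runs for damage before their fluctuations become labels.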